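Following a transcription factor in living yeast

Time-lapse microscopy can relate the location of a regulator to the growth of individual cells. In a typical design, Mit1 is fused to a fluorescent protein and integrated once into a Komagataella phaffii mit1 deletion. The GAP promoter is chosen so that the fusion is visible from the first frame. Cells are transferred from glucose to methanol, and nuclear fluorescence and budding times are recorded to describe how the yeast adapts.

Such a film is likely to show adaptation under activator shortage. Wild-type cells greatly increase MIT1 expression on methanol, while output from GAP can decline. A solitary cassette therefore gives weaker induction of alcohol oxidase and dihydroxyacetone synthase, slower division and delayed formaldehyde removal. The corresponding Mpp1 replacement in Candida boidinii fails to support methanol growth altogether. Bright nuclei in early frames offer no assurance.

Validate the construct in batch culture before imaging. Prepare strains bearing one to three confirmed copies, together with tagged and untagged native-promoter controls to separate tag effects from supply. Assay MIT1, AOX1, DAS and FLD1 transcripts before transfer and at four hourly intervals, referring all ACT1-normalized values to the untagged control on glucose. Then follow density and Nash-reactive formaldehyde for several days.

Adopt the minimum dosage that reproduces control growth and clearance. This is plausibly two copies, but the evidence is limited and a tag may alter the requirement. Since additional copies do not reinstate normal sensitivity to methanol concentration, films of that response require the native promoter.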